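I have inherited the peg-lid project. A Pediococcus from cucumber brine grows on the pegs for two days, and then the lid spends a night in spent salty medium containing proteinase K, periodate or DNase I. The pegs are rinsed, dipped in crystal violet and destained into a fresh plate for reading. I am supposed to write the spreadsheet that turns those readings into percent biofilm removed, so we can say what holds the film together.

A column running from zero to a hundred would assume that every treatment lowers the signal. But a peg carries dye according to both how much film remains and how readily it stains. Protease or periodate could slacken the film, leave it on the plastic and make it stain darker. That mechanism is tentative, but my sheet has to let increases show.

I'll report treated pegs divided by buffer-only pegs, first subtracting from each a sterile peg taken through the same liquid. I'll flag departures from one either way. The buffers must match completely, since any SDS could itself hold dye.

Before destaining I'll photograph the pegs to see whether the purple band has widened. Spare pegs will go for cell counts. If darker pegs carry no extra cells, I'll read that as a change in dye binding.

I also shouldn't write off the DNase row because of the salt or the film's age. It could be the only one that falls, which would support a DNA scaffold. If it stays flat, I'll check that the enzyme digests DNA in that medium.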